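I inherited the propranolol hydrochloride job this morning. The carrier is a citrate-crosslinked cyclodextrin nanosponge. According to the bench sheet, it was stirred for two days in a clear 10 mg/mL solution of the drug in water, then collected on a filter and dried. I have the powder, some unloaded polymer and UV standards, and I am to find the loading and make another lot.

Is there any reason for me to change solvent? With drugs that barely dissolve in water, a nanosponge can take up far more from concentrated ethanol solution, probably because only dissolved molecules get inside. But this salt is already fully dissolved at 10 mg/mL. Ethanol would have no shortage to fix, and it would loosen binding in the cavities. I'll make the next lot in water as written. For loading, I'll extract a weighed portion, read it against an extract of unloaded polymer, and quote drug as a percentage of carrier mass.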